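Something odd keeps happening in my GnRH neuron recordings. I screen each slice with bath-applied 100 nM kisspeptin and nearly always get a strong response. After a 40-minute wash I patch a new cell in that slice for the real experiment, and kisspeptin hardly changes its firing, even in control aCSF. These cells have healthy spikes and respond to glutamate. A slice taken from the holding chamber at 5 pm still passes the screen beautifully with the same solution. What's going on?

Your screen is almost certainly the cause. Bath application exposes every GnRH neuron in the slice, so your second cell has already had a near-maximal dose. Kisspeptin's effect can last long after washout, and repeat responses are often weak or absent. The 5 pm slice argues against bad peptide or time since slicing, while normal spikes and glutamate responses suggest that the cells are healthy.

There are two likely versions of this. The receptor pathway may be desensitized, or the cells may still be activated by the first dose and have little room to respond further. Compare baseline firing in your existing first and second cells. Elevated firing or a depolarized baseline suggests persistent activation, whereas a normal baseline favors desensitization. Either way, I wouldn't count on a longer wash.

The fix is to use one kisspeptin application per slice and make it the experimental one. If you want a screen, use a separate slice from that animal, or hemisect coronal slices and screen one half. Check your experimental cell with a brief glutamate or potassium application at the end. Compare treatments across naive slices, with a control from each animal, and account for animal in the analysis.

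To confirm it, give one slice a vehicle screen and another the usual kisspeptin, wash both for 40 minutes, and test a new cell in each. If only the vehicle slice responds, you have your answer. If both fail, consider deterioration in the recording chamber or peptide carried over in the tubing, and repeat with clean lines. If you screen in cell-attached mode but experiment in whole-cell, dialysis could also contribute, so use loose or perforated patch for this test.

For the real experiments, try about 10 nM for one to two minutes, since 100 nM could mask modest changes in sensitivity. Flush the chamber and lines thoroughly between slices, and never return an exposed slice to the holding chamber.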